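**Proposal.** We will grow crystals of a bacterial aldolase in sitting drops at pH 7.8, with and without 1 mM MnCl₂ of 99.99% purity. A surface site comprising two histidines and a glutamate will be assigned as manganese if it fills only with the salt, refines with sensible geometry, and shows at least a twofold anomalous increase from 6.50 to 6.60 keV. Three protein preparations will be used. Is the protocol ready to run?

**Review.** Every criterion asks whether the expected occupant is present, and none asks whether it has company. Tests of that kind will pass a mixture, which is a real possibility whenever the supplied species binds less well than a common contaminant.

Zinc is such a contaminant here. It can be the majority metal at a site that requires MnCl₂, probably because these ligands prefer it. With equal shares, the site's f″ would rise from about 0.75 to 2.45 electrons across the manganese edge, comfortably clearing your threshold. You would then publish a half-zinc site as manganese. Geometry can hide the mixture, the salt's purity says nothing about other sources, and all three preparations may carry zinc alike.

The protocol will be ready once it measures the competitors at the site. Add emission spectra at about 12 keV for both growth conditions. Whatever they show, scan the zinc edge and collect at 9.60 and 9.70 keV on the crystal used for manganese, keeping the dose low. Treat any other detected metal likewise. Compare sulfur-normalized peaks across each edge, since manganese still contributes about 2 electrons at both zinc energies and only a jump identifies zinc. Finally, rewrite the acceptance rule so that "manganese" requires no competing jump in adequate data, and jumps at both edges mean a mixed site.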